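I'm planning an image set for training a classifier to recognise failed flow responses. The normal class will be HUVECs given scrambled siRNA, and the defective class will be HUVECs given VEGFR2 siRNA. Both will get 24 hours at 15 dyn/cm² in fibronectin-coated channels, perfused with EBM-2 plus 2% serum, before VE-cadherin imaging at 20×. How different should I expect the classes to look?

You are assigning labels by treatment, which assumes that a known phenotype will follow the treatment into your conditions. But a phenotype belongs to the cells and their surroundings together. Change something that seems incidental, and removing the same protein may have no visible effect.

For your defective class, that incidental choice is the perfusion medium. Expect these cells to be about as aligned and elongated as the normal ones. The classifier would then either fail or learn irrelevant differences, such as staining intensity, and you might spend weeks blaming the model.

Whether HUVECs need VEGFR2 for these shape changes can depend on the basal medium. Knockdown impairs both in M199, with or without growth supplements, but neither in EBM-2 with 2% serum, although shear still phosphorylates the receptor there. Nobody knows why, and the finding hasn't been widely replicated.

Grow the cells as usual, then move both classes into M199 with 2% serum and antibiotics four hours before starting your 15 dyn/cm² run. Add a Tie-2 knockdown channel as a reference, since that disrupts both responses in either medium. Before training, fit ellipses to over 500 cells from at least five fields per channel, and confirm that the defective class really is rounder and less aligned.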